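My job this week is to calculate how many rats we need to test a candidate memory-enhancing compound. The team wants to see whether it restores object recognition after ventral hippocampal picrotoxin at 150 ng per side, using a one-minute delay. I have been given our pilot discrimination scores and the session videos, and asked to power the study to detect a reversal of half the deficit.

These scores come from rats sampling objects just when this "subconvulsive" dose can cause seizure-related signs in most animals and reduce exploration, even unstressed or at 100 ng. I might therefore be powering an anticonvulsant study. Reports vary across labs, so I will score our videos for wet dog shakes, twitching and convulsions, compare sample times, and see whether the deficit follows either. If so, we pilot lower doses before I calculate anything. I will also request muscimol controls, since dorsal hippocampal inactivation can impair even one-minute recognition.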